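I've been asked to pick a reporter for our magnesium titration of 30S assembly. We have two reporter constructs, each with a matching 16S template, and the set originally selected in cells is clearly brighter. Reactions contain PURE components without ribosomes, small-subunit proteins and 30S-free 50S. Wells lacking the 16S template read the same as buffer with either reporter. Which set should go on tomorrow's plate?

Could anything else translate my reporter? With native 30S around, I'd first test the published Shine–Dalgarno sequence against them, since leak varies between labs from undetectable to roughly 10%. If it leaked, I could complement both the standard strong site and its 16S partner. Native ribosomes would have to ignore the reporter, whatever else the new subunits read.

But my reactions have no native 30S, and the blanks agree. I'll take the brighter set, check a no-16S blank at each magnesium concentration, and compare blank-subtracted rates.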